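Can a customary reaction condition make good material look poor? Some fungal glutathione transferases slowly cut a fluorescent test compound unaided. Adding their usual partner, glutathione, speeds up some but silences others, probably by competing for an overlapping site. A screen run only with glutathione therefore discards usable enzymes. One condition can affect related materials in opposite ways.

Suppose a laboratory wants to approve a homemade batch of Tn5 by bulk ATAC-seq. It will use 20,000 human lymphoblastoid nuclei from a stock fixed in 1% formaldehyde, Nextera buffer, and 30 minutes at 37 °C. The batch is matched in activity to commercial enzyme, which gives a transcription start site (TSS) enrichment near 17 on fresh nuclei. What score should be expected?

The condition and the benchmark both belong to another preparation, and what helps one preparation may hinder the next. Here 37 °C takes the place of glutathione, and the fixed nuclei are the disadvantaged candidates, although no mechanism is shared. Expect a score nearer 7, which could get a sound enzyme thrown away.

The particular fact to learn is that fixation reverses the response to temperature. Heating to 55 °C lowers TSS enrichment in native nuclei but raises it about 1.5-fold in fixed ones, on evidence from one cell line. To judge promoter signal, tagment the fixed stock at 55 °C for 30 minutes without shaking, with commercial enzyme alongside. Expect roughly 11 from both, with more mitochondrial reads and slightly less enhancer coverage than at 37 °C.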